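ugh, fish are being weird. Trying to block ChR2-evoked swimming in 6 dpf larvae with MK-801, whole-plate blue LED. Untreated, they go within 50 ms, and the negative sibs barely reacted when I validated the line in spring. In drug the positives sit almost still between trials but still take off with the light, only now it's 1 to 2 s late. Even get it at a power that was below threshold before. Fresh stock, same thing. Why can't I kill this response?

You probably have killed it, and what's left is the fish reacting to the light itself. A 1 to 2 s delay is far too slow for your usual ChR2 response, but fits visually driven swimming. Getting it below the old threshold points the same way. MK-801 can alter sensory responsiveness, and your spring sibs don't tell you what drugged negatives do.

Run positives and negative sibs from one clutch, with and without MK-801, on the same plate at both powers. Score responses under 100 ms separately from late ones. If drugged negatives also take off late, that's your answer. Check whether swimming follows light onset or offset by varying pulse length, since the LED going off acts as a dark flash.

To reduce it, adapt them to steady background light too dim to drive ChR2, use the shortest pulse that works (try 5 to 20 ms), and leave a couple of minutes between trials. If it persists, aim a spot away from the eyes in head-embedded fish, or use blind larvae such as lakritz, though these retain nonvisual photoreception.

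If only drugged positives swim late, it really is ChR2-driven, probably through AMPA transmission that MK-801 spares, which you can test with NBQX. Either way, use the fraction of trials with a short-latency swim as your readout, with a tap to confirm they can still move quickly.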